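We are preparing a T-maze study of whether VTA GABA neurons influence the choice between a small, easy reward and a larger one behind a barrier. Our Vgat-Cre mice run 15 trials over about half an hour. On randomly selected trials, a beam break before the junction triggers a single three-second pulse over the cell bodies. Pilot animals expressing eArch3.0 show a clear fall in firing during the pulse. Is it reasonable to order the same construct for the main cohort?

The same construct is a sensible order. What matters for this decision is how long the light stays on at a stretch.

Trouble can arise when VTA GABA cell bodies are illuminated continuously for minutes. Firing may start to recover within a minute under eArch3.0, while eNpHR3.0 at around 10 mW can remain effective for 30 minutes. The evidence is modest and differs between labs, so you would want to measure firing across the entire exposure before trusting either opsin that way.

Your mice get three seconds of light at most once per trial, and trials are about two minutes apart. That is brief inhibition, and your pilot already covers the duration you will use.

Allow at least four weeks for expression, keep the pilot's light settings, and run fluorophore-only animals on the same schedule. Counterbalance the side of the barrier. For each mouse, subtract the proportion of barrier choices on dark trials from that on lit trials, then compare those differences between groups.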